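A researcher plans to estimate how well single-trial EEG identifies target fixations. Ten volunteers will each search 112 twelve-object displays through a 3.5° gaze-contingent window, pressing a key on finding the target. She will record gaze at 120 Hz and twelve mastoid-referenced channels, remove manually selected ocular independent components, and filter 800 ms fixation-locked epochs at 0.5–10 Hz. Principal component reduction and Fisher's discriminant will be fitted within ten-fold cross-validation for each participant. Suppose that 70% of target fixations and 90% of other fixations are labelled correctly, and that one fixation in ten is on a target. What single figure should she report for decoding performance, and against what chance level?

**She should report a balanced accuracy of 80%, against a chance level of 50%.**

Balanced accuracy is the mean of the two class accuracies, here (70% + 90%)/2. Any classifier that ignores the EEG has an expected score of 50% on this measure, however often it guesses "target".

Ordinary accuracy would be (0.1 × 70%) + (0.9 × 90%) = 88%. That is misleading because labelling every fixation "non-target" would score 90% while finding no targets at all. Weighting the classes equally removes this advantage.

Eye movements produce large scalp voltages, so could the classifier be reading those? Residual artifacts would need to survive cleaning and differ consistently between classes. The gaze-contingent window largely prevents participants from identifying a target before looking at it, so incoming saccades should be similar. Later gaze behaviour can differ, but component removal reduces the large eye-rotation and blink signals, and the 10 Hz cutoff strongly attenuates brief saccadic spikes. Target detection also evokes a large, slow P300 well within this epoch and passband, so 80% is plausible from brain activity. A small ocular residue is possible, but it gives no reason to change the figure.

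Because both the component reduction and the discriminant are fitted within the folds, the score is a held-out estimate. She should calculate it for each participant and report the mean with a confidence interval across the ten volunteers.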